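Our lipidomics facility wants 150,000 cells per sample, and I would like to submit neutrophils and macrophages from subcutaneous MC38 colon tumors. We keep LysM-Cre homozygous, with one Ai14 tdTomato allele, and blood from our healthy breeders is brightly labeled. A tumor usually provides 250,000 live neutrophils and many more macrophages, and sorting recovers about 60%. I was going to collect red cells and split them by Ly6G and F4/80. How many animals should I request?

Request a small pilot before fixing the number, because the breeders' blood may greatly overstate labeling inside a tumor. Homozygosity is no guarantee. With EYFP in mammary tumors, sensible expectations are only one neutrophil in five and one in two monocytes, macrophages or CD11b+ dendritic cells. Experience differs among labs, and you have both another tumor and a more sensitive reporter, so you need your own values.

First, grow pilot tumors to the planned harvest day in every genotype you will use, including Cre-negative hosts. Identify each population by its surface markers, and then determine what fraction exceeds the Cre-negative tdTomato background. Gating on red first would hide the cells you are losing.

Second, run blood and lung from those same mice. Lung neutrophils may well be better labeled than tumor neutrophils. If virtually every alveolar macrophage is red, your driver and reporter are functional.

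Third, multiply live target cells by the measured fraction and by recovery. Divide 150,000 by the result and round up. If the neutrophil fraction were 0.2, you would recover 250,000 × 0.2 × 0.6 = 30,000 cells and need five mice per sample. Assuming a blood-like 0.8 would have led you to request only two. Repeat the calculation for macrophages and use the larger requirement.

Fourth, collect red and nonred cells from each population for genomic PCR across the stop cassette. This distinguishes cells that never recombined from those that recombined but look dim. If you later introduce a floxed lipid enzyme, verify its deletion independently.

Finally, consider whether you need the red gate. The labeled subset may have unrepresentative lipids. To describe all tumor neutrophils, sort on surface markers alone, which would yield about 150,000 per mouse, although that leaves no margin for a small tumor.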